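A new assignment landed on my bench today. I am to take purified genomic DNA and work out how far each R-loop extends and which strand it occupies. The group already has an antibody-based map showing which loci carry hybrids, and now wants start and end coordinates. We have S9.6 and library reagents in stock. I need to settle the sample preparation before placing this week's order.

Whatever cuts the DNA will define my coordinates. Restriction enzymes follow sequence, so I need something that recognizes structure and also preserves the hybrid. S1 sounds suitable, yet it tends to give shifted borders and less trustworthy strand-specific signal, although other conditions might suit it better.

I'll order mung bean nuclease, which takes away the looped-out strand and cuts at the junction with little hybrid loss. My reaction will be 5 U in 100 µl, left at 37 °C overnight. Purification, sonication and immunoprecipitation follow, and clustered read starts will mark the ends.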